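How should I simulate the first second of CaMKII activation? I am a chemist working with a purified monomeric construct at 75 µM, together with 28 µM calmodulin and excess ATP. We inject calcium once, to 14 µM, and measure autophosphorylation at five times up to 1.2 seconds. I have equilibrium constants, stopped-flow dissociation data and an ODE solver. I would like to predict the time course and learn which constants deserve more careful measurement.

The choice that matters most is to put calcium loading inside your ODEs. It is tempting to get four-ion calmodulin (CaM4) from the equilibrium Adair-Klotz equation and let only that bind kinase. Below roughly 50 µM calcium and within about five seconds, doing so can exaggerate phosphorylation by a factor of a hundred or more. The binding restriction alone lowers output severalfold, but the equilibrium error overwhelms it. The likely cause is that limited calcium gets scattered among rapidly exchanging N-lobes and slowly filling C-lobes, leaving few molecules complete.

1. Treat your injection as a finite supply. Free calcium plus all bound ions must always equal 14 µM.
2. Give each lobe zero, one or two ions. Write mass-action equations for those nine combinations and their nine kinase complexes.
3. For every loading step, impose Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) = Kd(kinase, before loading)/Kd(kinase, after loading). Fit your stopped-flow data to apportion the ratio between association and dissociation.
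4. Allow subunits carrying calmodulin to pair. Use a phosphorylation rate near 1 per second for CaM4 and 0.05 to 0.1 per second for a single loaded lobe.
5. Sample the uncertain parameters and rank their partial rank correlations with product at 1.2 seconds. This tells you what to measure. Expect pairing affinity to matter, along with kinase affinity for calcium-free calmodulin when calcium is low.
6. Inspect plots of free calcium and each state. All CaM4 species combined must stay at or below 3.5 µM, a quarter of your calcium.

If sampling is too slow, load each lobe's two ions together while keeping the kinetics, and expect answers roughly 10 to 60% higher.

These factors describe well-mixed monomer models and have not been verified experimentally, so test the output against your five time points. Recalculate them for clamped calcium, pulses or holoenzymes. The gap should narrow with sustained, saturating calcium and longer reactions.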